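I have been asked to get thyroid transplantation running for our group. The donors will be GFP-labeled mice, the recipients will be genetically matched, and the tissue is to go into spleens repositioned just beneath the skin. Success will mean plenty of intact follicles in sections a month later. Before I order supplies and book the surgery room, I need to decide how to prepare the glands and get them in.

Cutting 0.7 mm pieces and giving them a 20G needle is the step I most need to get right. My instinct would be to mince as finely as possible for oxygen's sake, but 0.2 mm pieces pushed through 26G disappear from the spleen within a month. Pieces of 0.5–0.7 mm through wider needles survive, and vessels reach a 0.7 mm graft in about two days.

I can't pin that loss on size, since the needle changes too. The blade might wreck too many follicles, or the fragments might be sheared, trapped or washed out. Going larger on both counts makes sense either way.

Other labs don't all get the same result, so I need my own check. I'll send equal masses of both sizes through the same 20G needle, inspect a few spleens on day one, and count follicles in the others at four weeks. Early absence would suggest delivery or retention, while later loss of just the small pieces would suggest size.

I'm ordering 20G needles and writing 0.7 mm into the protocol.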